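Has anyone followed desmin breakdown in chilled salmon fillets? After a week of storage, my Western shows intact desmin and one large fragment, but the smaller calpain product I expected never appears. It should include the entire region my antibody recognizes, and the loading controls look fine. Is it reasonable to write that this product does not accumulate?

That conclusion needs another control. A blot can nearly miss one fragment while showing others with the identical epitope, though how commonly is unclear. Digest purified desmin with tenfold steps of calpain, and examine the same digests by Coomassie and Western, confirming your fragment by mass spectrometry. If it stains clearly but hardly blots, switch antibodies. Then spike dilutions of the digest into already denatured fillet extract. The empty position is informative only if you can detect a meaningful amount of that particular fragment there. Your larger fragment cannot show that.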